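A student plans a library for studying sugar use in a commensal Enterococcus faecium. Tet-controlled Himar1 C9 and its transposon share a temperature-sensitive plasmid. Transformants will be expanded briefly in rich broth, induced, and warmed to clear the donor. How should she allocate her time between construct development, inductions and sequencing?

Model answer: A highly active enzyme is carried in a nominally silent state. Residual expression can impose small losses that accumulate, given a susceptible host and enough generations. This is probably why C9 lines fail in Chlamydia, where the milder E137K with promoter and riboswitch control is the starting choice.

Here, however, the donor need only survive a brief expansion on a temperature-sensitive plasmid. Under those conditions C9 can give tens of thousands of insertions in E. faecium, and tet control suffices.

She should therefore use C9, the most active option that lasts long enough, and spend no time rebuilding. She should induce at the usual strength and duration, then pool independent inductions until deep sequencing shows the unique sites levelling off.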